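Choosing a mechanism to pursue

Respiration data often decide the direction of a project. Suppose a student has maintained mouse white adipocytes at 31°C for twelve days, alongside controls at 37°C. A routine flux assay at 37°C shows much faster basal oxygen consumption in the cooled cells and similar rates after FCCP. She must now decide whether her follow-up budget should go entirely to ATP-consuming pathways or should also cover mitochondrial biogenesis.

Dropping biogenesis would assume that capacity has stayed constant, which her assay cannot establish. Cool adaptation raises basal respiration roughly two- to threefold at either measurement temperature, but the accompanying rise in the maximum may show only at 31°C. At 37°C, controls speed up and adapted cells appear to run near their ceiling, for reasons still unknown.

Before allocating money, she should therefore measure both cultures side by side at 31°C as well as 37°C. In each condition, she titrates FCCP, subtracts the rate remaining after rotenone and antimycin, and divides by DNA content. She then compares maxima within each assay temperature and tests whether the culture effect depends on that temperature.

A larger maximum in adapted cells at 31°C keeps biogenesis on the agenda. Because the evidence for this behavior comes from one laboratory, she should seek confirmation in the mitochondrial-to-nuclear DNA ratio, respiratory complex subunits, and ADP-stimulated respiration of isolated mitochondria. If these measures and the 31°C maxima are all unchanged, concentrating on ATP consumption becomes reasonable.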